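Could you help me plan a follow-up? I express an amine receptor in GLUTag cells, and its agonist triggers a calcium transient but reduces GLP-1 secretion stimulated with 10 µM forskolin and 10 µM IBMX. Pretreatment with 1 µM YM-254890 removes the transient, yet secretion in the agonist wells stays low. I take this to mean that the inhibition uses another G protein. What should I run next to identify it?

What catches my eye is that you paired YM with forskolin/IBMX. In GLUTag cells, YM suppresses the response to that stimulus even when your receptor is absent. It could have lifted the receptor's inhibition and replaced it with its own, so Gq is still a candidate. Dropping to 100 nM will not remove the problem, and I would distrust forskolin alone too.

1. Switch to 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. It acts on protein kinase C, downstream of Gq. Expect roughly fourfold stimulation with no detectable loss to YM.

2. Check that your agonist still inhibits, because inhibition can be modest under PMA. If it vanishes, pilot 50 mM KCl, which largely escapes suppression but has had less testing. If only forskolin/IBMX reveals the effect, your conclusion will need genetic confirmation.

3. Retitrate YM against the calcium transient, beginning near 100 nM with 15–30 minutes of pretreatment. Use the lowest dose giving near-maximal block, and verify that calcium responses to 15 mM KCl survive.

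4. Run basal, PMA-only and PMA-plus-agonist conditions with vehicle and with YM, in both receptor and control cells. Make sure YM leaves PMA-only secretion intact before reading further.

5. For vehicle and YM separately, calculate 100 × (secretion with PMA and agonist / secretion with PMA only − 1). Compare independent experiments, keeping the raw values in view. If YM moves the negative effect toward zero, Gq is implicated. If the effect holds despite calcium blockade, your current reading gains real support.

6. Test Gi/o alongside, using 100 ng/mL pertussis toxin overnight and inhibition by 1 µM somatostatin as the positive control. You can keep forskolin/IBMX for this arm, because the toxin spares its response in control cells.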